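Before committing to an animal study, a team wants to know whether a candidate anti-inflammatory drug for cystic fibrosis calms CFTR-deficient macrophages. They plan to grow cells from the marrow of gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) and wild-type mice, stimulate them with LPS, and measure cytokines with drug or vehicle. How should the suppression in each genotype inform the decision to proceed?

Each reading reflects the drug acting on whatever the cells express. These knockout macrophages lose mouse Cftr but express human CFTR from the supposedly gut-restricted transgene. Both arms therefore measure suppression in CFTR-expressing cells, and equal responses cannot make CFTR irrelevant.

It follows that validation must cover both species. Run cross-species RT-PCR on DNase-treated RNA from both cultures and sequence the products. Human sequence, with a blank no-reverse-transcriptase control, confirms expression.

It also follows that the screen needs transgene-free CF donors. Excess inflammation isn't assured in those, so pilot the drug in cells from a few before approving the animal study.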